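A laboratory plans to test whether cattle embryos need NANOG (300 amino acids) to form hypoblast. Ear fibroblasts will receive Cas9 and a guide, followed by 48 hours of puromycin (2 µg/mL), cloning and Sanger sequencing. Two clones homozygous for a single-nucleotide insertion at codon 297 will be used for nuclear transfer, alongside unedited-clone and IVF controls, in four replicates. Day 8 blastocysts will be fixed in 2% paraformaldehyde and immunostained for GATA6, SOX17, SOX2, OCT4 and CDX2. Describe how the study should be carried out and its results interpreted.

Before you commit to nuclear transfer, look at where this insertion falls. A frameshift at codon 297 of 300 leaves the first 296 residues intact, including the homeodomain and essentially all of the C-terminal activation region. It lies in the last exon, so nonsense-mediated decay should not remove the transcript. You would change about four residues and perhaps add a tail, depending on the next stop codon.

That tail could destabilise the protein, but it would have to abolish nearly all activity to give you a null, which is unlikely. Two clones with the same insertion share this weakness. Your staining panel would not reveal it directly because it omits NANOG, and fibroblasts cannot settle the matter because they do not normally express it.

As designed, I would expect blastocysts resembling the unedited nuclear transfer controls, with SOX2-positive epiblast and GATA6/SOX17-positive hypoblast. That would say nothing about whether hypoblast needs NANOG.

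I would retarget to disrupt or delete the homeodomain, using guides that avoid NANOG pseudogenes, and confirm both alleles, checking that apparent homozygosity does not conceal a large deletion. Take two independent clones forward with your existing controls, and verify protein loss in blastocysts with a NANOG antibody that stains control epiblast. Count SOX17/GATA6 double-positive, CDX2-negative inner cells relative to inner cell mass and total cell numbers, since GATA6 alone also marks trophectoderm. In confirmed nulls, persistence of these cells would show that NANOG is dispensable for initial hypoblast specification, while their loss would support a requirement, possibly indirect through epiblast signalling.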